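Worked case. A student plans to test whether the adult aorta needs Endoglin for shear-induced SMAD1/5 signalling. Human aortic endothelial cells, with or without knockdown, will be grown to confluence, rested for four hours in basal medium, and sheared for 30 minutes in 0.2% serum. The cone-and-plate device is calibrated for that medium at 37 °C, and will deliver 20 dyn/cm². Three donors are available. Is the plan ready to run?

One might first doubt that the cells receive the stated shear, but the device is calibrated with the working fluid at the working temperature. The subtler issue is that a component is being tested for necessity after the resource it handles has been depleted. Efficient capture matters greatly while a receiver is mostly empty, and much less once it is nearly full. Necessity at one supply level thus says little about another.

Here the receiver is ALK1, the resource is serum BMP9 and BMP10, and Endoglin assists capture. The medium offers roughly 1–30 pg/mL BMP9, ALK1 is half-activated near 50, and blood carries 500 or more. The likely error is to exaggerate the aorta's dependence on Endoglin.

In umbilical vein cells, knockdown does blunt the 30-minute response in 0.2% serum while having no detectable effect in 20%, probably for this reason. After 24 hours in 20%, it raises pSMAD1/5, which the supply argument would not foretell. For aortic cells, both outcomes are suspicions to be tested.

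The plan therefore needs revision. The principal arm should use unstarved cells in complete medium with 20% serum, with static controls in the same medium. Separate plates should be harvested at 30 minutes and 24 hours, under low and high shear, with a gradual ramp before prolonged high shear. Because serum lots differ, the student should check whether extra BMP9 still raises the signal. The original protocol can remain as a ligand-limited arm, but a physiological requirement should be claimed only if knockdown also impairs the response in rich medium.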